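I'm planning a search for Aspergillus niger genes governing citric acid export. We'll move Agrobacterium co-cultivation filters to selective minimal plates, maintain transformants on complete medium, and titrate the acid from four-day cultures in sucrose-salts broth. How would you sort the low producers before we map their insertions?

Your strains first face a lean environment surrounded by other organisms, and an input made locally never seems to need adding. Immunologists see this when feeding cells a self protein barely increases a T cell response, probably because the cells already display their own.

Your bacteria and untransformed hyphae might similarly provide nutrients. Their dependants would starve in the broth and pass for export mutants.

In Fusarium, minimal selection can let through strains unable to grow alone on that medium, possibly for this reason. I'd check in Aspergillus, since your screen would concentrate them. Prepare bacteria-free, single-spore isolates on complete medium. Spot equal numbers of washed spores apart on complete, minimal and screening media, including the parent, and score after a week. Supplement poor growers with amino acids, vitamins or nucleobases, and class them as nutritional if biomass and acid recover together.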